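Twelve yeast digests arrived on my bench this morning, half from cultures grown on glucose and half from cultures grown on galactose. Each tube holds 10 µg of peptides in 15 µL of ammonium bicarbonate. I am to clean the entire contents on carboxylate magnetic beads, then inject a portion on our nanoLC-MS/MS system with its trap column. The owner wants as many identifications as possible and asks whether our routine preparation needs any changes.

A rushed answer would promise extra identifications from a carrier that these samples do not need. Adding 0.01–0.1% mixed-length polyethylene glycol pays off when roughly 10–250 ng enters bead clean-up, probably because surfaces capture a sizeable share of so little peptide. These tubes contain 10 µg, so that share is negligible.

I will proceed without additive: bind to 300 µg of beads at 95% acetonitrile, wash twice with acetonitrile and elute twice with 2% acetonitrile. The eluates can then be centrifuged, concentrated and acidified as usual.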